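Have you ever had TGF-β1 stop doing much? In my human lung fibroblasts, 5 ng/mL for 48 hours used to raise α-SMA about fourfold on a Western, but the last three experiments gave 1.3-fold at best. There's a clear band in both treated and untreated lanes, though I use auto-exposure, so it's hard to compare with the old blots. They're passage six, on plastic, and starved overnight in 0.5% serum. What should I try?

My best bet is that your untreated cells have already become myofibroblasts. Stiff plastic and repeated passage both raise basal α-SMA, leaving little room for induction, and your clear control band fits that, although auto-exposure can mislead.

1. For a raised baseline, thaw passage two to four cells, keep density consistent, and treat at about 70 to 80% confluence. Sparse plating can raise basal α-SMA in cardiac fibroblasts and may do so in yours, so include a more densely seeded pair of treated and untreated wells. Check whether the serum lot has changed too.
2. The TGF-β1 may have lost activity. Reconstitute a fresh vial as directed, usually in 4 mM HCl with 0.1% BSA, and freeze single-use aliquots.
3. The blot may be saturated, since α-SMA is abundant. Load 2 to 5 µg, use fixed exposures, and normalize to total protein.

If you still have old lysates, run them beside the new ones first. That shows directly whether the baseline rose or the induced level fell.

Otherwise, compare early and current passages with vehicle, old TGF-β1 and fresh TGF-β1. Collect at one hour for phospho-SMAD2 and at 48 hours for α-SMA. A response only to fresh ligand implicates your stock, while good phosphorylation with high basal α-SMA implicates the cells.

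If early cells are also activated, try two or three days with 10 µM SB431542, washed out thoroughly before stimulation, or expand them on soft hydrogels of a few kilopascals.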